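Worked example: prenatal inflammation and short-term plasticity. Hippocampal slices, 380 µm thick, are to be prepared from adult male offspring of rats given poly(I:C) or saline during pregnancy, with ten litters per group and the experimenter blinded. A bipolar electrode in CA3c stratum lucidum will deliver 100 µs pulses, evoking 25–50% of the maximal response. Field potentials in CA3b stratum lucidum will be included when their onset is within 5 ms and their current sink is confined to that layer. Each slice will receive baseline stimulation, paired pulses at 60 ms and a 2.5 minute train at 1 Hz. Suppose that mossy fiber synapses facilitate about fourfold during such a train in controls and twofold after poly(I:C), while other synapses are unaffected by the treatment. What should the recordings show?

My first question is whether these fields will really come from mossy fibers. An electrode in CA3c can also recruit pyramidal cell collaterals, whose synapses facilitate little at 1 Hz, and a 5 ms onset won't exclude them. However, they terminate mainly in strata radiatum and oriens, so requiring a sink confined to lucidum selects against substantial contamination.

How much would it take to matter? If a fifth of the baseline response came from synapses that don't facilitate, I would measure roughly 3.4-fold in controls and 1.8-fold after poly(I:C). Even an equal mixture would give 2.5-fold against 1.5-fold. Since the other synapses are unaffected by treatment, they would shrink the difference without erasing it. Applying DCG-IV at the end would be a useful check on purity.

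I also wonder whether starting at 25–50% of maximum leaves room for fourfold growth. That maximum reflects how many fibers a single shock recruits, whereas facilitation increases release from fibers already recruited. Mossy fiber release probability starts low, so the response can exceed the single-shock maximum. Population spikes may distort the largest peaks, which measuring the initial slope largely avoids.

I therefore expect responses in both groups to grow during the train and approach a plateau, near fourfold in controls and twofold after poly(I:C), perhaps a little lower in each. They should return toward baseline afterward. The recordings should clearly show reduced frequency facilitation after poly(I:C). Paired-pulse facilitation may also fall, but the supposed 1 Hz effect doesn't determine that.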